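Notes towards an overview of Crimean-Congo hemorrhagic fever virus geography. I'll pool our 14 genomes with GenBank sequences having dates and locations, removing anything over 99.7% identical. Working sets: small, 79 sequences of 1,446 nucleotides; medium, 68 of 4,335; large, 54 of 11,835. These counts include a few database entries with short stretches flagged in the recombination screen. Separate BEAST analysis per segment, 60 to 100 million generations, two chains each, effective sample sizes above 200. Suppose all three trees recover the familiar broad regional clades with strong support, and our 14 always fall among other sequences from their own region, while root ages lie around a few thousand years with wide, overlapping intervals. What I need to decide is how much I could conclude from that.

Broad regional clades rest on many substitutions spread along each segment. Analysing the segments separately allows for reassortment, and effective sample sizes above 200, with the paired chains agreeing, indicate adequate sampling.

The flagged entries deserve a thought, because one tree cannot represent mixed ancestry. To alter the broad geography, however, recombination would have to involve many sequences or long tracts exchanged between clades. Here it involves short stretches in a few entries out of 54 to 79, and the remaining sites should dominate. It might shift those tips or nudge the rates, but it would hardly create the same regional structure in three separate analyses, and any effect on root age should be small beside the wide intervals. It does not change conclusions at this scale.

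The dates are loose because they extrapolate from decades of sampling to millennia. Their overlap shows compatibility, without establishing that the segments share one ancestor at one date.

I can conclude that the virus is strongly structured by geography in all three segments, and that our 14 genomes belong to lineages already known in their regions, with no sign of recent introduction from distant regions or reassortment between regional clades. The sampled diversity dates back roughly a few thousand years under this clock model, which I will report with its intervals as an approximate age for the sampled lineages' ancestors.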